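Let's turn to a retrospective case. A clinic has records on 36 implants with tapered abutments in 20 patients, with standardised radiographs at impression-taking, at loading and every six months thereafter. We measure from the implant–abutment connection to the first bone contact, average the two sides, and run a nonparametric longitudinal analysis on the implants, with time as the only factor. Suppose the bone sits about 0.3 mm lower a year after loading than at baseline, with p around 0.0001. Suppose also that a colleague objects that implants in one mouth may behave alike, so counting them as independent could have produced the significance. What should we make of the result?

If this finding were false despite well-standardised radiographs, one place to look would be the step your colleague identifies. Implants in one mouth share hygiene, smoking exposure and bone biology, so treating them as independent probably makes the p-value too small. We can estimate by how much.

With 1.8 implants per patient, the variance is inflated by roughly 1 plus 0.8 times the within-patient correlation. A correlation of 0.5 gives a factor of 1.4, and perfect correlation gives 1.8, which amounts to having only 20 observations. Your p-value corresponds to a z of about 3.9, which would fall to roughly 3.3 or 2.9, giving p near 0.001 or 0.004. Unequal numbers of implants per patient would raise the penalty somewhat, but losing significance requires nearly a fourfold inflation. That would take one or two patients contributing a large share of the implants, all behaving almost identically, which is unlikely and would be obvious in the records.

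The other route to a false result is a measurement shift that follows time, since 0.3 mm is close to the error of a single radiographic reading. Random error, however, shrinks to roughly 0.05 to 0.1 mm in the mean change and is already reflected in the test. To create the finding, angulation or reading would have to shift in the same direction across most patients. Standardised views and a fixed metal landmark give little reason to expect that.

The result stands: marginal bone lies about 0.3 mm lower a year after loading, and clustering is very unlikely to explain the significance. For the report, use patient means or include patient as a cluster, expecting a larger but still significant p-value. The change is small and consistent with ordinary early remodelling, although without a comparison group it cannot be attributed to the tapered abutments.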